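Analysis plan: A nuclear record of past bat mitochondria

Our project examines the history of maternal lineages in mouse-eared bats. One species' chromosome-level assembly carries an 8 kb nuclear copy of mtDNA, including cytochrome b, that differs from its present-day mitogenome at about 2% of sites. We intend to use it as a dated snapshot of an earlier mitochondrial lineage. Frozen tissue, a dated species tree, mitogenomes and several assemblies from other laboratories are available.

The snapshot is useful only if its bases are truly nuclear. Plentiful mitochondrial reads may displace them during genome construction, so that a copy roughly 10% divergent appears 2% divergent and about one fifth its real age. Evidence for this mechanism is indirect, and most loci are consistent between assemblies. Stages 2 and 3 will decide whether ours can be dated.

1. Search the other assemblies, from this species and its relatives, for the two nuclear flanks. Only a direct join counts as an empty site.

2. Tabulate the identity of every orthologue to one mitogenome, written out twice so that alignments can cross the origin. Finding the insert everywhere does not vouch for its sequence. The values should almost coincide, and one that exceeds close relatives by several points will be set aside.

3. Where values conflict or no second copy exists, sequence flank-anchored amplicons from the tissue. Without corroboration, withhold the date and note that the unverified copy could be considerably older than it appears.

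4. Map occupied and empty sites onto the species tree. The insertion precedes the separation of its carriers and probably follows their split from species lacking it. Consult multiple genomes, as hybridisation or misassembly can distort this bracket.

5. Discard the control region and alignments of 150 bp or less. Below about 10 million years and above 80% identity, infer the clade's ancestral mitogenome and list the sites that have since changed. If the insert has the modern state at a fraction f, multiply the ancestor's age by (1 − f). This also requires verified bases. For greater ages, divide the insert's Kimura distance from mtDNA by the sum of the nuclear and mitochondrial rates. Take about 2.2 × 10⁻⁹ per site per year for the former. For the latter, average distance/(2 × divergence time) across species pairs for the same segment.

6. Compare the result with the bracket and the insert's branch in a mitochondrial phylogeny, and publish a range, since mismatches are common. Reinspect the sequence if distantly related bats share a seemingly young copy.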